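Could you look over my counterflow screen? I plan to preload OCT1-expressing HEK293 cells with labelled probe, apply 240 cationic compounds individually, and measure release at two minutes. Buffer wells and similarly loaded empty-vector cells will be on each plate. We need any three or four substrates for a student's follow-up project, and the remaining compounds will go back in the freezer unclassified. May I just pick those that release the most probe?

Go ahead and pick the compounds that most clearly speed release over buffer in the expressing cells, without doing so in empty-vector cells. That is trans-stimulation, and the usual reading applies.

Some substrates slow efflux instead, as sumatriptan does with dobutamine in OCT1-overexpressing HEK293 cells, so counterflow could overlook them. This matters when a negative result is used to call something a non-substrate. You need only a few hits and are concluding nothing about the rest, so a missed substrate cannot change your answer. Run the screen as designed and give the student the best three or four.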